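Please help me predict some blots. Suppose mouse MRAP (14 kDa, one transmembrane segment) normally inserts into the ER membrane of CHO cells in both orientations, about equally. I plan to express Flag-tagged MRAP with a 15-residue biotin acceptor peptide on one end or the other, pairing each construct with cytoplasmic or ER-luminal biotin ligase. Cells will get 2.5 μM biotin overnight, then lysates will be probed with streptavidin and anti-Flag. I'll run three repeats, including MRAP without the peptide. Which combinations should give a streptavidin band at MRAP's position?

Streptavidin detects biotin attached to the acceptor peptide, which requires peptide and ligase to have shared a compartment. Half the MRAP molecules have a cytoplasmic amino terminus and a luminal carboxyl terminus, and half have the reverse. Each end is therefore available to each ligase. With only one orientation, just two complementary combinations would label.

Other sources of signal are unlikely to confuse this. The major endogenous biotinylated proteins run at roughly 70 kDa and above, and MRAP without the peptide controls for background at its own position. Labeling after lysis should be negligible in cold, diluted lysate containing EDTA, or in SDS.

The peptide might impair MRAP's function, but labeling needs only insertion and accessibility, not support of receptor signaling. To remove a band, the tag would have to force nearly every molecule into one orientation. Orientation depends mainly on the transmembrane segment and nearby charges, so a short terminal peptide is unlikely to do more than shift the ratio.

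All four combinations should give a streptavidin band: the amino-terminal peptide with either ligase, and the carboxyl-terminal peptide with either ligase. MRAP without the peptide should be Flag-positive but streptavidin-negative. Bands should run somewhat above 14 kDa because of the tags, with molecules glycosylated on a luminal amino terminus running higher still. Intensities need not match, since the two ligases may differ in expression and efficiency.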